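"This morpholino doesn't work." That is what you might say two days after adding one of these splice-altering molecules to mature lab-grown retina. Yet its effect can go on rising for a month, possibly because it enters slowly and then persists. Your expectation came from cells in a flat dish.

You might also say "nothing here is resistant" on seeing a bare zone around a sulfonamide after two days. That is long enough with most antibiotics, but under this drug resistant E. coli grow slowly and should be given a week. Twice, you have used another system's clock and turned "not yet" into "never".

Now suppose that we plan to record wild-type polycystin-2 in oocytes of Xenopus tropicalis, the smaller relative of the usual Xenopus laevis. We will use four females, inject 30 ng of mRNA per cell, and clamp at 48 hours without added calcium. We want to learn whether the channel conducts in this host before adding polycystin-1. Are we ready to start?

Ask where the 48 hours came from. It suits channels that appear quickly, and a cutoff like that cannot tell a laggard from a failure. Our quiet oocyte could be the bare zone, with its current still to come. In laevis, even 90 ng gives nothing detectable at days 3–5, though it can give measurable current on day 7. For tropicalis the delay is only a suspicion, but we might dismiss a perfectly good host.

So first follow a batch through days 5 and 7, with water controls at each age. Try several doses, since smaller cells may not tolerate the laevis amount. Check any late current by co-injecting dominant-negative D643K at 1:1, which should suppress it. And because the overactive F604P mutant can respond to polycystin-1 in the opposite direction, give wild type at least that week before considering any substitute.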